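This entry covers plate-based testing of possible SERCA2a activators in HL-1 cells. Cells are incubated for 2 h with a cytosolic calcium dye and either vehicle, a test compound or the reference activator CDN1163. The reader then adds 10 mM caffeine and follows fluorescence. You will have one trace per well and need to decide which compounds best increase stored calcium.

Most people first express each response as a percentage of CDN1163. However, CDN1163 also slows calcium clearance, stretching half-decay from seconds to tens of seconds as the dose rises. That inflates trace area and possibly the peak, so cleaner compounds can look weak.

1. Record 10 s of baseline, then read at least every 2 s for two to three minutes to capture slow tails.
2. Calculate ΔF = peak − baseline, and report 100 × ΔF / mean same-plate vehicle ΔF. This keeps the slowing out of your denominator.
3. Time every well from its peak to baseline + ΔF/2, giving a lower bound if necessary. Caffeine prevents the store from retaining calcium, so slowing suggests an effect outside SERCA.
4. Flag doses exceeding twice the vehicle half-decay. This cutoff is unvalidated, so adjust it to replicate scatter.
5. Rank on unflagged doses, since these are less likely to be confounded. Use CDN1163 only to show that the plate responds.

Evidence for the slowing covers few conditions, so check its size with your highest CDN1163 dose.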